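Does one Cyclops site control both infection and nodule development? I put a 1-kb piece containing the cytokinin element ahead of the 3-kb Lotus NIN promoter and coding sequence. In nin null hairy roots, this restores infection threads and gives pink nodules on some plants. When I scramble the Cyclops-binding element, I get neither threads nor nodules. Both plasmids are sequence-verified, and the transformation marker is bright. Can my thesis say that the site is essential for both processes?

Best answer: Not yet, because your enhancer fragment could explain the missing nodules. Trimmed that close to its core, it is barely sufficient, so nodulation leans on a promoter site that it can otherwise do without. A working positive control does not exclude this.

Remake both plasmids with about 5 kb of native sequence, keeping roughly 2.4 kb before the 472-bp core and 2.2 kb after it. Run them beside your current pair and a wild-type control. Record the fraction of transgenic root systems with threads, with any nodules and with infected nodules. Use fluorescent rhizobia and section some nodules, since counting only pink ones misses organs that contain no bacteria.

Expect the longer intact construct to give infected nodules on roughly twice as many plants. Its scrambled partner should still lack root hair threads but form nodules, showing that organogenesis can proceed without the site. Why the flanks help is unresolved.

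Even for infection, write "required in this construct", because deleting the native element reduces threads without eliminating them.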